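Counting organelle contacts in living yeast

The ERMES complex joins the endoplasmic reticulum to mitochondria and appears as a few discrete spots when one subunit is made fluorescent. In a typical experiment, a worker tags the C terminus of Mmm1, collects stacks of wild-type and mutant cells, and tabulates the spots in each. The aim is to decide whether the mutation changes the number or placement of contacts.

Equating these spots with contacts would put some contacts where no mitochondrion exists. In something like a quarter of cells, the ER-anchored Mmm1 fusion also gathers at sites with neither mitochondria nor detectable ERMES partners. Averages may shift by only a few percent, so a plausible total does not validate any particular spot.

The sound design uses a chromosomal C-terminal fusion of Mdm12 or Mdm34 together with a matrix label. Section the entire cell at intervals of 0.2–0.3 µm and judge association plane by plane. Adjacent signals qualify, because the complex lies on the mitochondrial surface.

Where Mmm1 is unavoidable, each spot must pass this test, ideally supported by a second subunit. Give the percentages of excluded spots and affected cells for each genotype, as the rate is not well established across strains.

Normal counts are five or six in glucose and around nine in ethanol–glycerol. Before interpreting a decrease as tether loss, inspect mitochondrial shape, spot intensity and protein level, since the same amount of protein can occupy fewer, brighter spots.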